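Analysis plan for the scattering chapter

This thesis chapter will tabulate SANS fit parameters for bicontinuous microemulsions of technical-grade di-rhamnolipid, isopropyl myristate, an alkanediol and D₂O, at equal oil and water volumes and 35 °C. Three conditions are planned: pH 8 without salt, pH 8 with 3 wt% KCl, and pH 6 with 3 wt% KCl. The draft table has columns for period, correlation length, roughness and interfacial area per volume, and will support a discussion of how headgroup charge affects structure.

The period d and correlation length ξ will come first, from separate Teubner–Strey fits to each peak. The salt-free curve will be corrected for multiple scattering, which depresses ξ.

The other columns will be headed "apparent t" and "apparent S/V". In this system, well-fitted tails still yield roughness at half or less of ethoxylate values and areas roughly 10–50% high for the domain size, so fit statistics cannot validate them.

Background-subtracted tails will be fitted to Kq⁻⁴exp(−q²t²) and inspected by plotting q⁴exp(q²t²)I against q. S/V will equal πφ(1−φ)K/Q, for invariant Q and oil fraction φ = 0.5. An added column will list 14φ(1−φ)/d, and any excess beyond fit and background uncertainty will be noted. That estimate uses an ethoxylate prefactor and will serve only for comparison.

Both cells will stay empty for salt-free pH 8, where a broad shoulder replaces the Porod region. Salted pH 8 retains only traces of the shoulder, so its values will be entered. The pH 6 values will remain apparent despite a plateau, because the unusual numbers persist there.

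The discussion of charge will rest on d and ξ.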